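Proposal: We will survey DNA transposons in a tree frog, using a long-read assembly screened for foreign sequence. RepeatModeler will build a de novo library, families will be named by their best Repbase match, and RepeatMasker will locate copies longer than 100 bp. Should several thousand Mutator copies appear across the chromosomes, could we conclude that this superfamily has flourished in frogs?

Review: Contamination is the usual objection, but the assembly will have been screened. My concern is that the families borrow their names. When a reference is misclassified, everything named after it shares the mistake, and thousands of matches amount to one assertion repeated.

Although your sequences are built de novo, their names come from Repbase, where vertebrate Mutator entries have lacked transposase support. I therefore suspect that you could report an expansion of a superfamily that the frog does not carry.

The count supports your conclusion only after each family has been checked against the Mutator catalytic domain. Translate each consensus in six frames and align it to a curated DDE domain alignment, excluding the entries that supplied the names. Require the three catalytic residues and surrounding blocks to line up, and compare with hAT and P transposases too. Count families that pass, or that share termini and target site duplications with one that does. If none qualifies, write "none confirmed" and footnote the raw total.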